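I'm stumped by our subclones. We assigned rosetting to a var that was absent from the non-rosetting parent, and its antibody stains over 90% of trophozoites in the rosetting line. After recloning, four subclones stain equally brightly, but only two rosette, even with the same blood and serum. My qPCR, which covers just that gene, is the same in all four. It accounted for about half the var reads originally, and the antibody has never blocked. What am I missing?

You have probably assigned rosetting to the wrong gene. Equal staining without rosetting shows that this PfEMP1 is not sufficient, and your qPCR cannot see the other half of the var reads.

1. Most likely, a second var is expressed in the two rosetting subclones. Cultured parasites may occasionally display two PfEMP1s on one cell, so yours could be a passenger despite 90% staining. Revisit the original reads for every abundant, enriched var, including unmapped reads that could hide a recombinant. Keep any you dismissed for appearing in the parent, which can transcribe the true adhesin at a low level.
2. A RIFIN or STEVOR may be the ligand. Rosettes that survive mild trypsin, around 10 micrograms per ml, after your staining disappears would point towards another adhesin.
3. Your protein could be the ligand but be altered or poorly presented in the negative subclones. Sequence the gene, and check knobs by gelatin flotation and kahrp PCR.

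The most informative experiment is RNA-seq on all four subclones, using synchronised rings for var and a later sample for rif and stevor. Score rosetting in that same cycle, and freeze stocks now before they switch. Look for a transcript shared by both rosetters and low in the other two.

Confirm any hit by reselecting for rosetting and testing antibodies against its head structure for staining and rosette disruption. Test each candidate's NTS-DBLα for erythrocyte binding in parallel, including your original, since failure to block is not decisive alone. Co-display is unusual, so check it by two-colour staining with cross-adsorbed antibodies. If expression is identical, compare the genomes for deletions or rearrangements, then knock out the original candidate to see whether it is needed at all.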